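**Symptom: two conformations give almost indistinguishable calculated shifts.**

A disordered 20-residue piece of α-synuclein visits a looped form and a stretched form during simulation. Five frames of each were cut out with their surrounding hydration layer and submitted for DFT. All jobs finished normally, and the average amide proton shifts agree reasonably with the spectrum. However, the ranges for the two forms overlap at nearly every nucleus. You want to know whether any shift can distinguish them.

A shift calculated from one snapshot reflects both the peptide's shape and wherever the nearby waters happened to be. The water contribution averages out in the sample tube, but across five frames it produces scatter that can swamp the conformational difference.

**Diagnosis.** Tabulate the gaps between state means separately from the standard deviations within states. Wide spreads, particularly for protons and side chains, point toward the waters.

**Remedy.** Recalculate in continuum solvent only.

1. Confirm that each set contains a central frame and its four closest neighbors, within roughly 2 Å RMSD.
2. Hold the first water shell fixed, relax the peptide with PM7, and then discard the shell.
3. Get quick answers from UCBShift-X, SPARTA+ and PPM. Their coverage is limited, but expect discrimination that matches or beats DFT.
4. Obtain GIAO shieldings at ωB97X-D3/cc-pVDZ with COSMO, ε = 78.4. If size is a problem, give each residue a capped fragment containing its neighbors within 4 Å.
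5. Turn shieldings into shifts with δ = σ(ref) − σ + δ(ref).
6. Evaluate S = |mean_loop − mean_stretch| / √[(s_loop² + s_stretch²)/2], where s denotes standard deviation. Do this everywhere, as useful nuclei cannot be picked by atom type.
7. Flag values over 3.29, giving priority to agreement among methods.

**What to expect.** Only a minority will pass. Amide protons will fall below their measured shifts, which is acceptable because an offset common to both forms leaves their difference intact. The exception is an amide bonded to water in one form and to the peptide in the other. Your spectrum blends all conformations, so it can reveal offsets but cannot validate either form.

**If the problem persists.** This remedy rests on limited evidence and has not helped in every lab. Verify that the spreads actually shrank relative to your original run. Even if they did, that alone does not establish accuracy.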